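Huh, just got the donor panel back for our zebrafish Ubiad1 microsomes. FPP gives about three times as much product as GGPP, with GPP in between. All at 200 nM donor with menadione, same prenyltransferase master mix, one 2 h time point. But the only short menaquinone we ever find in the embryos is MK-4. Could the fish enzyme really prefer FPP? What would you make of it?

It could, at least in a tube, but this panel doesn't establish it. Human UBIAD1 also accepts GPP and FPP, so the short products are believable. My bet is that GGPP is being undersold by the assay.

I would weigh the explanations in this order:

1. Your master mix probably contains millimolar magnesium. In human UBIAD1 microsomes, this suppresses the GGPP reaction while stimulating those with FPP and GPP. That doesn't hold for every preparation and may not for the fish enzyme, so titrate from zero for each donor.
2. The products are being measured unequally. MK-2, MK-3 and MK-4 can differ in recovery and MS response, so spike each standard into quenched microsomes and calibrate separately. Check this first if you compared peak areas.
3. Less GGPP is available than you added. It sticks to plastic and aggregates more readily than the shorter donors, which matters at 200 nM. Add it last from a fresh methanolic stock.
4. The two-hour point isn't a rate. Microsomal phosphatases can deplete donors, so you may be comparing plateaus. Sample at 10, 30, 60 and 120 minutes.
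5. The enzyme really does use FPP faster, in which case the advantage will survive these corrections.

The quickest test is each donor at 200 nM for 20 to 30 minutes, with 0, 0.1, 1, 10 and 30 mM added MgCl₂, alongside your current mix and mock microsome and no-donor controls. If the ranking shifts, compare donors both in one buffer and at their own optima, stating the magnesium used. If the gap persists, recheck pH, measure full initial-rate curves including 0.2, 1 and 5 µM donor, and compete FPP and GGPP in an equimolar mixture. Running human UBIAD1 alongside would show whether any of this is specific to the fish.

Even a real FPP preference needn't conflict with the embryos, since their product depends on which donor reaches the enzyme and which menaquinone persists. MK-3 might be cleared quickly, and some MK-4 may be maternally deposited in the yolk. Confirm that your embryo method recovers a small MK-3 spike, then give embryos a tolerated dose of deuterated menadione and look for both labelled products. That shows what they actually make.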